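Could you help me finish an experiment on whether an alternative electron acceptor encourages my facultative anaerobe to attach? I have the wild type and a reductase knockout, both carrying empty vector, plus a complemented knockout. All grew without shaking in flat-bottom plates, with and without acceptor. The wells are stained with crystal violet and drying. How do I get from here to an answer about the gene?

A quick whole-well reading could wrongly suggest that the gene does nothing. Anaerobic respiration may build biofilm mainly on the oxygen-poor bottom, while an empty vector can thicken the air–liquid ring enough to conceal a twofold effect. Dissolving everything mixes the two irreversibly.

Hold off on the solvent. Photograph the dry wells from the side and underneath, and score ring and bottom separately. Decide now that your primary comparison is the bottom's response to acceptor in each strain.

If the rings are modest and similar, dissolve as usual. If they are heavy or uneven, quantify the bottoms from your images. You could also extract the bottom first with 50 µL of 30% acetic acid, but that procedure is untested, so check on spare wells that it clears the bottom and spares the ring.

Then repeat with plasmid-free wild type and knockout alongside, with and without acceptor. That pair tests the gene directly and shows whether the vector or its selection shifts your baseline, which cannot be assumed for every strain.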